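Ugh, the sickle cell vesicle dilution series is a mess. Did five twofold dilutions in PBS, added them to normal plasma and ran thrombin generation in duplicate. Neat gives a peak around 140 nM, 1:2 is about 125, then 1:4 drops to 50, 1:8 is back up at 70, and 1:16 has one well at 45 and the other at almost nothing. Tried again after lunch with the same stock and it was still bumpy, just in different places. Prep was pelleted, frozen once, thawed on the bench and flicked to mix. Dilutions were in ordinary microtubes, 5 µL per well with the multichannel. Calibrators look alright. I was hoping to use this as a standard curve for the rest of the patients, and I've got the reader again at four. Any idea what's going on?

My best bet is clumps in the stock. Pelleting and freezing both aggregate vesicles, and flicking won't disperse them, so each transfer gets a different dose. That fits bumps that move between runs, while good calibrators make the reader an unlikely culprit.

For four o'clock, I'd change these, in order of importance:

- Warm the stock briefly at 37°C, pipette it up and down 20 to 30 times, and vortex moderately. If flecks remain, spin at about 500 g for two minutes and use the supernatant, accepting some loss.
- Stop dispensing 5 µL with the multichannel, as small errors matter at that volume. Predilute fourfold and add 20 µL, keeping the final volume and plasma fraction the same across wells. Alternatively, mix each dilution into enough plasma for all its replicates, then split it.
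- Use low-binding tubes and filtered buffer with 0.1 to 0.5% BSA, since dilute vesicles stick to plastic. Make each dilution directly from the stock, just before use.

Run triplicates with a buffer blank, plus the 1:4 made three separate times. If separate tubes disagree but their replicates match, the trouble is the stock or dilution step. If wells from one well-mixed tube of plasma and vesicles disagree, look at the triggering.

The split at 1:16 may be just that, because with very little trigger, wells take off almost at random. If you aren't adding any, try a parallel series with 1 pM tissue factor and no extra phospholipid. Sickle vesicles mainly supply a phosphatidylserine surface, so this should steady the low end. The small step from neat to 1:2 is probably ordinary saturation.

Don't use today's curves for the patients. If the repeat falls smoothly, with replicates within about 15%, use its steep part and freeze single-use aliquots. If it stays bumpy, use synthetic phospholipid vesicles with that fixed trigger as your standard. They're the better long-term choice anyway, and your prep can serve as a plate control.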